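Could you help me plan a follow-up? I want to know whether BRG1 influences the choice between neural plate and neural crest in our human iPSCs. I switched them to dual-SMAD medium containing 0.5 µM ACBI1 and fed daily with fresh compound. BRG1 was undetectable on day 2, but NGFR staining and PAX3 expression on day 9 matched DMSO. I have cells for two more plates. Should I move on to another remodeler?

Data like these can arise when cells receive the induction signal while BRG1 is still being removed. Residual protein may act in those hours, or chromatin may change more slowly than protein levels. Which applies is unresolved, but continued dosing can miss the effect, so repeat with a head start.

1. Add 0.5 µM ACBI1 or matched DMSO in pluripotency medium 24 hours before induction.
2. On day 0, verify BRG1 loss and retained OCT4 and NANOG in spare wells.
3. Induce and dose daily through day 9. This is your main comparison.
4. Include a day 0 start, plus pretreated wells washed out on days 0 and 3. Check that BRG1 returns within a day.
5. On days 6 and 9, count NGFR-positive cells lacking both SOX2 and PAX6, and measure PAX3 and MSX1 by qPCR.

Expect crest to be a minority, perhaps a tenth, although your line may need different timing. ACBI1 also removes SMARCA2 and PBRM1, so confirm any effect with SMARCA4 knockdown begun 72 hours before induction.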